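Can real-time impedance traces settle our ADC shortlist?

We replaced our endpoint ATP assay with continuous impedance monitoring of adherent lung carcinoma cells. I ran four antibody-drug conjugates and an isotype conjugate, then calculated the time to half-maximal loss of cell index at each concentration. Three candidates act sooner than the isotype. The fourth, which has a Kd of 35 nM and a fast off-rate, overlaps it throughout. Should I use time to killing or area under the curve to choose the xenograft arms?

Choose the arms on specific binding, internalization and conjugate quality, and keep the fourth candidate if it passes those checks. Measure cell binding after conjugation, titrating well above 35 nM.

Impedance shares the ATP assay's blind spot, whichever metric you extract. Pinocytosis or free payload can kill cells before a moderate binder occupies much target. Calculate C/(C + Kd), using the isotype IC50 as C. If that were 1 nM, occupancy would be about 3%, ignoring avidity, so overlap would tell you little. A monolayer also misses the trapping near vessels and target-mediated clearance that can handicap tight binders. Your fourth candidate could be your best.

Run equimolar, loading-matched xenograft arms, including the isotype, and reduce the dose about threefold at a time until differences appear. Watch regrowth for six to seven weeks, and select on lasting low-dose control and tolerability.

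Support for this advantage is narrow, and it may disappear with sparse antigen or no bystander activity. Check the mechanism with tumor IgG staining at 24–72 hours and blood sampling for three weeks or longer.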